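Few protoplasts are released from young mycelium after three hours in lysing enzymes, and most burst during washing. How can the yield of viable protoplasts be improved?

Bursting points first to inadequate osmotic support, which could also be destroying protoplasts as they emerge.

1. Keep stabiliser in every solution. Try 1.2 M magnesium sulphate or 0.7 M KCl at pH 5.8 for digestion, and 1.2 M sorbitol with 10 to 50 mM calcium chloride for washes.
2. Improve digestion with fresh enzyme at 10 to 20 mg/ml, using about 1 g wet, unclumped mycelium per 10 to 20 ml, at 30 °C and 80 rpm. Check every 30 minutes. If hyphae stay intact, change batch or add Yatalase or Driselase.
3. Filter through Miracloth, spin cold at about 1,000 g, and resuspend with wide-bore tips. Protoplasts float in magnesium sulphate, so keep the top layer.

Count after each step to locate the losses, and check viability on stabilised agar.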